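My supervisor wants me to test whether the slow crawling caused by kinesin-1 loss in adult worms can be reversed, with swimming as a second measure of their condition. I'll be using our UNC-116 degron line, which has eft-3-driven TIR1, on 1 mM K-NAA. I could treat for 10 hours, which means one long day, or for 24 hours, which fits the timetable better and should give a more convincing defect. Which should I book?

The longer treatment is tempting, but the motor has to be remade once the auxin is gone. Its recovery is already weak after 10 hours and is minimal after 24. The shorter pulse lets crawling recover fully, which is what I need to test.

I mustn't assume that it spares swimming, though. Swimming ends up impaired after either pulse. After 10 hours it looks fine at removal and fails by the next day, so checking it only once would give me false reassurance. That may be because the motor stays low too long, but I can't exclude lasting damage.

I therefore need crawling, swimming and an UNC-116 blot at removal, and again after 24 and 48 hours on auxin-free plates. Each session needs age-matched untreated worms of this line and pulsed TIR1-only worms. If those slip too, I'll investigate ageing, leakiness or auxin toxicity first.

Crawling that regains control speed counts as reversible even with a faint band. Poor swimming with a faint band cannot be called irreversible. I'm booking the 10-hour pulse and all three scoring sessions.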